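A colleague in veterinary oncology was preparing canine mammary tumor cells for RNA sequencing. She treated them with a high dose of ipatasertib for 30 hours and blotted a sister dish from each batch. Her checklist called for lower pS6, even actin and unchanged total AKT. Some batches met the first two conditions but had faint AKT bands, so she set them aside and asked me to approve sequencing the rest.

Faint AKT beside normal actin can arise from the treatment itself, because long exposure to an ATP-competitive AKT inhibitor can deplete its target. Her checklist could therefore exclude good batches and might send the most weakly treated ones for sequencing.

I recommended replacing it before any RNA went out. A batch should pass when pS6 is reduced against matched vehicle, pPRAS40 or pGSK3β agrees, and actin or a total protein stain shows even loading. Lower AKT is permitted but not required.

Whether ipatasertib depletes AKT in these dog cells is uncertain, so she needs about three independent pilots at her dose and duration, with viability measured alongside. For every band, she should divide the treated band/actin value by the vehicle band/actin value. Her cutoffs should accept the treated pilots and reject comparisons between vehicles.

The pilots will also set the direction for pAKT, which usually rises but sometimes falls. Dividing it by a shrinking AKT signal could mislead her. Once the limits are fixed, she should rescore every batch, including those set aside.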